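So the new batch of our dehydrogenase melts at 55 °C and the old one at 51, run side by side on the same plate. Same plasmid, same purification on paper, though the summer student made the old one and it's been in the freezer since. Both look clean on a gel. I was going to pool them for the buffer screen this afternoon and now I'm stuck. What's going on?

Don't pool them. Use the new batch alone this afternoon, since a mixture could give a broad or double transition that obscures the buffer effects.

My best bet is that they differ in what's bound or carried over. In order of likelihood:

- Cofactor occupancy differs. Dehydrogenases often copurify with NAD(H) or NADP(H), which can easily add 4 °C and won't show on a gel. Adding saturating cofactor should narrow the gap.
- The storage buffers differ in pH, salt, glycerol or leftover imidazole. Desalting both into the same buffer would fix that.
- The old batch has oxidised or lost a metal in storage. Fresh reductant or the missing metal may rescue it, but the damage can be permanent.

To tell these apart in about an hour, spin both, desalt a little of each into one buffer, and melt at equal concentrations alone, with 1 mM cofactor, and with 1 mM TCEP. Take UV spectra too: a higher A260/A280 suggests bound nucleotide, and a 340 nm band suggests the reduced form.

If the gap survives, compare specific activities and get intact masses, which will catch clipping too small for a gel. If you're short of protein today, trim the screen, and retest the best buffers with and without cofactor.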